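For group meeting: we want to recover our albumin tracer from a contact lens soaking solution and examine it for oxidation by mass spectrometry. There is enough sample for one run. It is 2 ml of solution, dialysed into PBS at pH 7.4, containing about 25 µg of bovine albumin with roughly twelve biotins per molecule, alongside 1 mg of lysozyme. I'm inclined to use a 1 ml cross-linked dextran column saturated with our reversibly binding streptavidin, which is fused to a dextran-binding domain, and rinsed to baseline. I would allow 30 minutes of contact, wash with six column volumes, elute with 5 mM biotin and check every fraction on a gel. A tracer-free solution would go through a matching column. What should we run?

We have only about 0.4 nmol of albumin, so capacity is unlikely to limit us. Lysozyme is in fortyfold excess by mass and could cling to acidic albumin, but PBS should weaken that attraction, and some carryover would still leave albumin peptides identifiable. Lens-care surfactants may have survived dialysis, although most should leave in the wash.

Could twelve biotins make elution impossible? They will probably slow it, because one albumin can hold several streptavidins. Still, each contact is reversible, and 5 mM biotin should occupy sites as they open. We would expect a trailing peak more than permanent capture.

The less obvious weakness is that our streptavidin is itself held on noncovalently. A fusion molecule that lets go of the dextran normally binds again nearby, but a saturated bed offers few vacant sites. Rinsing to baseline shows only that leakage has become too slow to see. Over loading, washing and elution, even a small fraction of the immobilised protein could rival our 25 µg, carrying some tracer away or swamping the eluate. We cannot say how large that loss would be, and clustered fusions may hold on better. What would a slow leak actually cost us? The tracer is only 0.4 nmol, while even one milligram of fusion would supply tens of nanomoles of sites. Almost all the streptavidin will therefore be empty, and most of whatever escapes should carry no albumin. With twelve biotins, an albumin that loses one anchor is also likely to keep another or find one in the largely vacant bed. Substantial loss of tracer seems unlikely from a column already rinsed to baseline.

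That leaves some fusion protein in the eluate. The matching column will show this background, the gel will show which fractions contain it, and its peptides differ in sequence from albumin's. The plan already covers the concern well enough, and it has capacity to spare.

We should run the saturated 1 ml column as proposed, allowing 30 minutes of contact, washing with six volumes and eluting with 5 mM biotin. We will keep every fraction until we have seen the gel, then pool those containing albumin for mass spectrometry.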